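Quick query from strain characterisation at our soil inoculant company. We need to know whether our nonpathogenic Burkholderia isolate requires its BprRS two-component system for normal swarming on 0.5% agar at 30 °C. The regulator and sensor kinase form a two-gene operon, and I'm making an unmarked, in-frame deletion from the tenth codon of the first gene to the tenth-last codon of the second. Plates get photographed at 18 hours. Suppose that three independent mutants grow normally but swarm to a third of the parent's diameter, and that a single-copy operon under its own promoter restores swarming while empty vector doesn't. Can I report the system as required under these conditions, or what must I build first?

We should match the evidence to the size of the claim, which concerns the system as a whole. Removing nearly all of both genes tests exactly that. It can't tell us whether each protein is individually needed, or whether phosphotransfer is involved, but we aren't asserting either, so single deletions and phosphorylation-site mutants would answer a different question.

Could the deletion be acting through something else? An unmarked, in-frame junction makes polarity unlikely, although we might still remove an internal promoter serving a neighbour or leave a short peptide with some effect. In either case, supplying the operon in single copy should leave the defect in place, and here it restores swarming. A stray motility mutation is similarly hard to sustain, since it would have to turn up in three independent mutants and then be corrected by bprRS. The empty vector rules out the backbone as the source of rescue, and using one copy with the native promoter makes an overexpression bypass unlikely.

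Then we have the assay itself. Swarming is sensitive to agar moisture and inoculum, but plate variation wouldn't plausibly follow genotype through three mutants, the complemented strain and the vector control with a threefold difference in diameter. Normal growth removes general sickness as an explanation. A photograph at 18 hours doesn't separate a late start from slower spreading, yet either is a departure from normal swarming. Likewise, a defect in flagella or surfactant would explain the requirement without undermining it. The mutants' remaining spread is compatible with our claim, because we're asking about normal swarming.

Yes, with those results we can confidently report that BprRS is required for normal swarming of this isolate on 0.5% agar at 30 °C, measured at 18 hours. Deletion reduces the diameter to about a third of the parent's, and single-copy complementation restores swarming. Nothing else needs building first.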